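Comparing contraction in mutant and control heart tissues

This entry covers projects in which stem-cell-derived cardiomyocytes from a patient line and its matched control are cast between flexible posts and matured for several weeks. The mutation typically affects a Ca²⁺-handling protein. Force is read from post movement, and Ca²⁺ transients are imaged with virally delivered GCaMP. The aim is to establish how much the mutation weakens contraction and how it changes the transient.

Always take the mutation's force deficit from sensor-free tissues. GCaMP buffers Ca²⁺ throughout culture and can strengthen diseased tissue while slightly weakening healthy tissue. Giving everyone the same dose therefore does not cancel its effect, and half or more of a deficit could disappear.

1. Divide each line's batch into untransduced, empty-vector and sensor arms, starting with eight tissues each. Match viral doses and repeat in independent differentiations, because batches vary.
2. Record force at the same age, pacing rate and external Ca²⁺, since all three affect contraction. Calculate R = mean mutant force / mean control force per arm. Report the untransduced 1 − R as the mutation's cost.
3. Compare empty-vector with untransduced tissues to reveal effects of delivery itself.
4. Calculate I = R(sensor) / R(empty vector) to isolate the sensor's contribution. Values above one indicate masking. Take the confidence interval from the genotype-by-vector interaction on log force, accounting for batch. Pool arms only if it excludes meaningful distortion.
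5. Plot absolute forces, because stronger mutants and weaker controls both raise the ratio.
6. Image the sensor arm, remembering that it may be partly rescued. Cross-check sensor-free cells with briefly loaded Fura-2, which also buffers but avoids weeks of exposure. Include time to 80% decay, since amplitude and decay constant can miss a slow tail.
7. If mutants improve, test an unrelated buffer such as parvalbumin to see whether buffering explains it. Verify localization, as nuclear protein may do little for force. Assess stress through phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.

If every existing tissue carries GCaMP, label the deficit as conditional on expression and possibly much too small, then cast sensor-free tissues.

The evidence comes from one phospholamban patient background, and the mechanism is inferred. Other mutations or sensors may show no bias or its reverse. Drop the extra arms once step 4 excludes a meaningful interaction in your system.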